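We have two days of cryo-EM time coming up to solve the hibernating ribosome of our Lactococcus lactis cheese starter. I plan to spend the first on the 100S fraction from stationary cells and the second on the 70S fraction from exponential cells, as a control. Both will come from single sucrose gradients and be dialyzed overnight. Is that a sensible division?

Leave the second day unassigned until you have screened the 70S sample. L. lactis pairs its ribosomes through long-form hibernation promoting factor (HPF), and exponential harvesting does not ensure monomers. For one strain at least, the dialyzed 70S fraction is rich in dimers on grids, and can give around half as many usable ones per micrograph as stationary-phase 100S material.

Make a trial grid after dialysis and go through a few hundred ribosomes, avoiding crowded patches where chance neighbors look paired. Count only partners linked at their 30S subunits, and make sure that 2D averages show the link.

If dimers are only occasional, keep your schedule and report their level. If they are widespread, the sample fails as a dimer-free control, but may feed your structure. Classify both datasets together and pool the dimers if they intermingle across classes. Pick by hand if automatic picks sit off center or monomers persist. This takes extra imaging and picking, and may not improve resolution.

For a dimer-rich batch, then, image it on day two only if you need more particles, and try an HPF-null strain for the control.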